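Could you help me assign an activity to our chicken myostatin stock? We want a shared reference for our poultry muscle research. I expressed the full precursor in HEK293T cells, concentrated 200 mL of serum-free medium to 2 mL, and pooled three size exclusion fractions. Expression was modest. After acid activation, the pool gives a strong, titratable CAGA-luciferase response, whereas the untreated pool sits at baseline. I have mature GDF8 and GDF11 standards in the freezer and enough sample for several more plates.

Base the assigned value on the activity that GASP1 removes. Your pool still contains HEK293T proteins, and acid can make such material stimulate the reporter. Latent TGFβ is a plausible but unconfirmed source. It would be quiet before acid and titrate afterward, so your present results cannot tell it from myostatin. Most of your signal may well be real, but modest expression makes checking more important.

1. Collect 200 mL from empty-vector cells, concentrate it to 2 mL, and pool the same three fractions.

2. Keep untreated portions of your stock, this mock and column buffer. Bring other portions to pH 2.5 for one hour, then neutralize them.

3. Test them all at several dilutions below saturation, with and without 100 nM GASP1. This blocks GDF8 and GDF11 more selectively than follistatin or a receptor kinase inhibitor would. Make sure it shuts down a comparable dose of mature GDF8.

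4. Interpolate every response on the GDF8 curve. Leave the GDF11 in the freezer, since it can be roughly six times as potent in HEK293 reporters. Calculate (concentration without GASP1 − concentration with GASP1) × dilution factor. Subtracting raw light units would be wrong because the curve is nonlinear.

5. Test the assumption that the activities add. Different dilutions should yield the same stock value, and a known GDF8 spike should be recovered from activated mock.

6. Check that the signal left with GASP1 resembles the activated mock. If mock responds and buffer does not, that points to something from the medium. If this accounts for most of the signal, add a purification step before assigning a value.

7. Transfect reporter cells with the tolloid protease TLL2, and add unacidified stock the next day. Include mock, GASP1 and cells lacking TLL2. Look for TLL2-dependent activity that GASP1 blocks, although its size may differ from the acid result.

Label the tubes with GASP1-sensitive activity in mature GDF8 equivalents. This is not the mass released, since active ligand can stay attached to its prodomain. Repeat the measurement for each new batch.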